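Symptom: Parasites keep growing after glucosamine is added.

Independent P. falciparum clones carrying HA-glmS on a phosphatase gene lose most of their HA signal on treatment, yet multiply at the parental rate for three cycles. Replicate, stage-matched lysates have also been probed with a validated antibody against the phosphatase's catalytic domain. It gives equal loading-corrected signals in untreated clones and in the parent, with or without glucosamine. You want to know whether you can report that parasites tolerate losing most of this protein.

A treated-to-untreated ratio measures loss from whatever level the edited line started at. It misstates loss from wild type when the inserted cassette has shifted that level. For instance, a strong knockdown of an overexpressed gene may leave a nearly normal amount. Here the catalytic-domain antibody detects the protein regardless of its tag and shows that the clones start at the parental level. The ordinary within-line analysis is therefore sound, and you can complete it with the data you have.

1. Choose exposures within the linear range, subtract background, and divide each band by its loading control. Saturated bands give unreliable ratios.

2. For each clone and biological replicate, calculate the fraction remaining as r = treated / untreated. Pair samples from the same developmental stage, since expression can vary through the cycle.

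3. Calculate r from both antibodies. Similar values confirm that the fading HA signal reflects loss of the phosphatase itself.

4. Report depletion as 100 × (1 − r) percent, with uncertainty from at least three biological replicates. In general, the fraction of wild type left is r multiplied by the untreated clone-to-parent ratio. Your ratio is about one, so record it with its uncertainty alongside the result.

5. Compare growth with and without glucosamine in each clone, cycle by cycle, since effects can appear late. Include the parent's growth as the usual control for the treatment, and state when the protein samples were taken.

6. Conclude that parasites tolerate the measured reduction for three cycles under these culture conditions. Avoid calling the phosphatase dispensable, because the remainder may be enough to do its job.

Continued growth does not indicate a fault in this experiment. If you next need to know whether parasites can live without the protein altogether, use conditional deletion.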